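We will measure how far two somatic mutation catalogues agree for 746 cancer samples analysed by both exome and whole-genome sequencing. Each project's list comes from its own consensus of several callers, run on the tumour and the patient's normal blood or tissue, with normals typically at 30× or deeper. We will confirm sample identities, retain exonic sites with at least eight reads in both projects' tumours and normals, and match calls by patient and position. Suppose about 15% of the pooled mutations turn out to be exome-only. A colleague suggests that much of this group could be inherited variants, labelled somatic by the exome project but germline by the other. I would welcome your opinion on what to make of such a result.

Let's trace what our colleague's explanation requires. An inherited variant has to appear in the exome tumour, be missed in the exome normal, and survive the consensus filters. The projects have separate normal data and pipelines, so we cannot assume such errors cancel. We can, however, estimate how often they occur.

A heterozygous variant should occupy about half the normal's reads. At 30×, the chance of seeing none is about one in a billion. At our eight-read floor it is one in 256, and capture bias towards the reference makes it somewhat worse, but only a small minority of sites sit there. If we take roughly 15,000 heterozygous coding sites per patient, with a few percent near that floor, we get around one or two candidates. Callers' stricter treatment of known polymorphisms should remove most of those. With an average of perhaps a couple of hundred coding mutations per tumour, our 15% means roughly 30 per patient. Germline leakage probably falls short by an order of magnitude or more.

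What else differs? Exome tumours are usually sequenced more deeply, and requiring eight reads in both does not equalise sensitivity. A mutation at 5% allele fraction gives about five supporting reads at 100×, but only one or two at 30×. The consensus rules also differ, as may the tumour portions and the library artefacts. These effects act on precisely the weak calls that are common in impure or subclonal tumours, and can readily reach the size we see.

We should therefore read the 15% as a real disagreement between the somatic catalogues, most likely dominated by low-fraction mutations and calling differences, with some artefacts and only a small inherited contribution. We can confirm that by looking up the exome-only alleles in the genome normal's reads, where inherited ones would sit near 50%. We should expect very few to do so, while many will have a little uncalled support in the genome tumour.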